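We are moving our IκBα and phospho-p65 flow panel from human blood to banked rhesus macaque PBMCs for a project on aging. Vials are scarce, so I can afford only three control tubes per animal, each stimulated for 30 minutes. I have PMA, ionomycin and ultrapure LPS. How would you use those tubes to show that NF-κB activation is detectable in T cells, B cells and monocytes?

Use vehicle, 50 nM PMA alone and 100 ng/mL ultrapure LPS. In human PBMCs, that PMA treatment moves practically the whole T and B cell populations, because protein kinase C can activate IκB kinase. Cytokine recipes make ionomycin seem essential, but this early response does not require it. Monocytes lack a robust PMA response at this point, which is why LPS gets the third tube.

The human evidence is modest and may not transfer to macaques, so spend one vial checking it. Confirm that your antibody clones recognize rhesus proteins and tolerate methanol. Stimulate at 37°C, add ten volumes of fixative for 10 minutes at that temperature, and permeabilize in methanol-based buffer on ice for 30 minutes. Then block and stain.

Look for whole lymphocyte peaks losing IκBα and gaining phospho-p65 relative to their untreated counterparts. If many T cells stay put, run human cells alongside to test your reagent, warming and fixation. Only when those work should you investigate a species difference, including whether ionomycin helps.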